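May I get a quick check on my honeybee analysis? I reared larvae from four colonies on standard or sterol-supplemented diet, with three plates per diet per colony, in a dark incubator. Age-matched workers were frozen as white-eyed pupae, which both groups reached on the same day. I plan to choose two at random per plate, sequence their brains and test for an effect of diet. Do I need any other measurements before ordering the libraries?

No, your plan can go ahead. Extra measurements matter when adult workers have spent about a week or more in cages. By then, bees of equal age have diverged into nurse-like and forager-like states, which can involve about ten times as many brain genes as a treatment such as gut colonization. Those adults should be classified by cuticular hydrocarbons, backed by gland size and weights, before brains are chosen.

You froze white-eyed pupae. They had not begun adult behavioral maturation, so there is no mixture of nurses and foragers to be unevenly sampled, and comparing their cuticles with adult references would yield no meaningful labels.

Draw your two pupae per plate at random as intended. Spread diets and colonies evenly over dissection days, RNA extractions and library batches. After routine quality checks, fit expression ~ diet + batch, with plate nested in colony as random effects, because platemates share their rearing conditions. Control the false discovery rate, and interpret the result as the effect of supplementation on the brain at that pupal stage.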